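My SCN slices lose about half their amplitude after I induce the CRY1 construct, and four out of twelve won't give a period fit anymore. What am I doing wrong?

Possibly nothing, but you're probably inducing too much CRY1. It represses CLOCK:BMAL1, so sustained high expression damps the rhythm, and the best-transduced slices can lose it altogether. If you're using Cry1-luc slices with a dose worked out in PER2::Luc, that may contribute, since Cry1-luc can show more damping and period lengthening at the same dose. Titrate each line separately.

The quickest check is to wash out the inducer with three changes of warm medium and record for five days. Give some slices fresh medium with inducer still present, because a medium change alone can revive a rhythm. Recovery only after washout points to the induction. In that case, try a third, a tenth and a thirtieth of your current dose. If there's no usable window, use less vector or, if your promoter is constitutive, switch to a rhythmic Cry1 promoter with its intronic enhancer.

If fresh medium rescues both groups, or vehicle controls fade too, suspect the cultures and check seals, drying and luciferin. Inducer toxicity is less likely, and would show up in treated slices lacking the construct.

Before giving up on those four fits, drop the first day after induction, detrend and widen the period window to about 18 to 36 hours, since CRY1 may have pushed them beyond your limits. Report any that still fail as having no measurable rhythm, and keep them in the amplitude analysis, normalized to their own baselines. They may be your strongest responders.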